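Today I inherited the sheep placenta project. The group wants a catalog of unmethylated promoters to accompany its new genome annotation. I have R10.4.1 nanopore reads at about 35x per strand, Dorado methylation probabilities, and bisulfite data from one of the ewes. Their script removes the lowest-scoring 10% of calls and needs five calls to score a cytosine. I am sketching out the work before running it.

First I must count, within each genomic context, the sites that had enough calls until filtering. With a single genome-wide cutoff and the catalog's strand handling, I'll record calls before (N) and after (V). The loss is the number with N ≥ 5 but V < 5, over all sites in that context. I need it for islands, GC bins, and promoters on either side of an observed-to-expected CpG ratio of 0.6, with N < 5 listed apart.

A Poisson estimate would promise almost no loss. However, uncertain calls pile up at particular positions, and in human DNA a similar pipeline can cost about one island site in ten. Those positions seem to be mostly unmethylated, so my catalog could miss the very promoters it is meant to list.

I can't assume the human figure holds for sheep. I'll mark survivors that lost over 10% of their calls, rebuild the catalog without them, and examine missing, marked and unmarked sites separately in the bisulfite data. If the gaps matter, I'll validate another caller.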